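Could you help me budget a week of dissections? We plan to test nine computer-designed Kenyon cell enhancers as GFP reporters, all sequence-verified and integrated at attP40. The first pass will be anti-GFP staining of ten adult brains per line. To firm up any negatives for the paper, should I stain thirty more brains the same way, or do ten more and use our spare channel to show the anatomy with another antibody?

Think about what the repeats would have in common. Each would ask for a signal from cells whose presence you have taken on trust. Repetition helps with chance misses, but if the thing that should produce a signal is absent throughout, every repeat returns the same misleading blank.

Here, a line could lack Kenyon cells, or have cells that no longer keep that identity. Even a functional enhancer might then give forty dark brains, and you would publish it as a failure while missing a brain defect. Nobody can yet say how often this happens, but neither sequencing nor a common insertion site excludes it.

Take the second option, and make the antibody a Kenyon cell marker that is independent of the transgene. Combine mouse anti-Dachshund with rabbit anti-GFP, using spectrally separate secondaries, and process an age-matched positive line alongside. Dachshund labels other neurons too, so find the Kenyon cell body clusters anatomically and score both channels through their whole depth.

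Where the clusters look normal, write, "No GFP was detected in Dachshund-positive Kenyon cells," with brain counts. If Dachshund is absent from the entire brain, restain. If it is absent from the clusters but present elsewhere, list the line as inconclusive, separately from the inactive ones.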